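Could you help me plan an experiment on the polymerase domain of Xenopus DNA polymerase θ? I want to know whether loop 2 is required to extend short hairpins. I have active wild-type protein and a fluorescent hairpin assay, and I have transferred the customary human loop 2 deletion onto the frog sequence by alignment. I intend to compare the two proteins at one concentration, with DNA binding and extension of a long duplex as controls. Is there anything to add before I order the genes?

Change the construct list first. The customary deletion ends on a primer-contacting arginine, numbered R2448 in the fish enzyme, and losing that hinge residue can by itself cripple hairpin extension. Neither control would reveal this. Binding can stay normal, and a long duplex may tolerate one missing primer contact.

1. Find the frog equivalent, and check both endpoints against a DNA-bound structure for other contacts.
2. Make your principal deletion inside the disordered interior, retaining all those residues.
3. Order the customary deletion both with and without that arginine restored.
4. Change the arginine to alanine in the intact domain, and treat any other suspect likewise.
5. Titrate every protein over a thousandfold range, comparing the amounts that give equal extension.

If the interior deletion and add-back work but the point mutant is impaired, the defect belongs to the hinge. If a folded interior deletion remains weak, the body probably contributes.

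Evidence for rescue is limited to one enzyme and one hairpin, so let these constructs decide for frog. Lesion bypass and cellular end joining would each need their own comparison.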